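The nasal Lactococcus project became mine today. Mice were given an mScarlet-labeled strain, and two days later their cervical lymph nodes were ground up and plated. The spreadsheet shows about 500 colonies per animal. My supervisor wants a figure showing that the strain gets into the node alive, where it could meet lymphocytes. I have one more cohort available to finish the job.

Those plates cannot tell me where the bacteria were. Cells stuck on the capsule or in adjoining lymphatics could supply hundreds of colonies with the interior nearly empty.

I will split the cohort between plating and microscopy, both on day two. Imaging nodes stay untrimmed. I will section at several depths, stain for B220, CD3 and nuclei, and scan each section edge to edge. Each intact bacterium gets scored as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. My figure supports live entry only if those last two zones contain bacteria and the parallel cultures grow.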